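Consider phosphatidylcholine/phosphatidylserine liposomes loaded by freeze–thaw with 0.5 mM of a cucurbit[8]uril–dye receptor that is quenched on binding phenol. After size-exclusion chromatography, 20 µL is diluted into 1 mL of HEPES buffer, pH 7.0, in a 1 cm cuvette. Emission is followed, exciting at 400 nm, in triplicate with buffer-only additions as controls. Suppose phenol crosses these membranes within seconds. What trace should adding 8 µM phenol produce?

An encapsulated-receptor assay relies on a guest that reaches the interior, binds there, and leaves the optics and membrane otherwise undisturbed. Phenol, with a pKa near 10, is neutral at pH 7 and suits it well. At 8 µM it is far below the millimolar levels that disrupt bilayers.

An inner filter effect could dim the signal without any entry, but even a 10% loss needs an absorbance of roughly 0.1 across the cuvette. Phenol absorbs near 270 nm, reaching only about 0.01 there at this concentration, and is essentially transparent at 400 nm and at the emission wavelengths. That explanation fails.

The 0.5 mM receptor might seem to overwhelm 8 µM phenol, but that concentration applies only inside the liposomes. If they enclose roughly 1% of the stock volume, the cuvette contains about 0.1 µM receptor overall. External phenol is barely depleted and keeps entering until the free concentration inside is also about 8 µM.

The trace should fall promptly, over seconds to perhaps tens of seconds as the receptor fills, and settle at a stable lower plateau, while buffer additions remain flat apart from dilution. The depth depends on affinity, so partial quenching is expected. Manual mixing may hide much of the fall, making it look like a step, and stopped flow would then be needed to obtain a rate.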